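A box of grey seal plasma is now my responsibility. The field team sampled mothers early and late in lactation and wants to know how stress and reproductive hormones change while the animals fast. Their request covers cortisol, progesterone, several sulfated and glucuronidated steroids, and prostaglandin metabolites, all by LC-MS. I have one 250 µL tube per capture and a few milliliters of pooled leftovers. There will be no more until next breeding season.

With one attempt per tube, I should think about where hormone could go missing. The protein pellet worries me most, as whatever stays bound may be buried there. Phosphoric acid is tempting, but it can leave me with less analyte. A little proteolysis ahead of precipitation is the better bet.

So I will spike in internal standards, add 5 µL of 20 mg/mL proteinase K with 5 µL of 0.25 M CaCl2, and allow 15 minutes on a fast shaker at 37 °C. I can then bring down the protein using 125 µL of 0.1 M ZnSO4 and 250 µL of cold methanol. Following a cold spin, I will dilute the supernatant to about 25% methanol for HLB cleanup. I am avoiding strong anion exchange, which might never give my sulfates back.

I have no evidence specific to seals, so the leftovers go first. Comparing their native peak areas with and without digestion will tell me what the enzyme contributes. I must also tell the team that these values represent total hormone.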